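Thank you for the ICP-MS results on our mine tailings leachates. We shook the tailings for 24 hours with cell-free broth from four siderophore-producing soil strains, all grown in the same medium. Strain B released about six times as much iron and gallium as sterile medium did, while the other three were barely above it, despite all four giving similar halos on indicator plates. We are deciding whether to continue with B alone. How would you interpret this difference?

B's broth clearly leaches better, but I wouldn't credit siderophores until you have checked its pH. My first suspicion is acidification, since iron and gallium both become much more soluble in acid, and organic acids also complex them. Alternatively, B may make more siderophore in this particular medium, or one that attacks the minerals better or sticks to them less. Similar halos rule out none of these, because they also reflect growth and diffusion on agar.

Measure the pH of all four broths and their final leachates, and run liquid CAS on neutralized broth dilutions against desferrioxamine. Then repeat the leach in triplicate, comparing untreated B, sterile medium adjusted to B's pH, and all four broths plus sterile medium buffered at pH 7 with 50 mM MOPS. Include 100 µM desferrioxamine as a reference and broth without tailings as a blank. Recheck pH afterwards, as tailings can overwhelm the buffer.

If pH-matched medium equals B, acidity explains it. If B still wins when buffered, compare the broths at equal CAS activity. Losing the advantage points to quantity, while keeping it suggests a better chelator or help from organic acids, which HPLC can check.

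Make B your lead, but keep the others frozen until then. If their CAS readings are low, regrow them on glucose and on succinate separately before dropping them, since a good producer can look weak on one carbon source. Compare gallium-to-iron ratios too, since a sixfold rise in both means better extraction with no gain in selectivity.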